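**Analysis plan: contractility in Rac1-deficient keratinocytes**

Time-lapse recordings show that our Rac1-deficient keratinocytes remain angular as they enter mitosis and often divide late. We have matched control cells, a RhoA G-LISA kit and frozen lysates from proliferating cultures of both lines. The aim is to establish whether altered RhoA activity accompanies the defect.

The primary comparison will be mutant versus control RhoA activity in G2, because the stored lysates average over the cycle and could conceal a premitotic rise. Fresh cultures will receive 9 µM RO-3306 for 16–20 hours and be lysed without release. Vehicle-treated and double-thymidine-blocked cultures will be harvested alongside them, since the affected phase is not established for keratinocytes. We will require comparable enrichment by DNA content, equalize protein, and report genotype ratios separately for each condition from at least three independent experiments. An unchanged asynchronous value alone will not count as normal RhoA regulation.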